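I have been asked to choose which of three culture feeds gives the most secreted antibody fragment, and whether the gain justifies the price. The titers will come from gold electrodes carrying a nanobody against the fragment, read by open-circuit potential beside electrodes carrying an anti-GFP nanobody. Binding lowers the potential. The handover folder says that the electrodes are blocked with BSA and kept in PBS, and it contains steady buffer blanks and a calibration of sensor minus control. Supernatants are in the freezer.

Every titer will rest on that subtraction, so I need to know what the control does when it meets protein. The blanks cannot tell me, because they contain none. A BSA-blocked nanobody surface can rise in potential after contact with proteins that rinse away, so measuring retained mass would not settle it either. Since my signal is negative, subtracting a rise would inflate it. With specific shifts of perhaps ten millivolts, a few extra could make a protein-rich feed look productive.

I will first expose spare controls to the whole fragment range and to fragment-free spent medium for each feed. If they stay within blank variability, the present preparation will do. Otherwise I will condition the electrodes and recalibrate:

1. I couple the nanobodies in buffer with 0.1% BSA, then rinse with that buffer and 1× PBS.
2. I store every electrode, sensing and control, overnight at 4 °C in 10 nM lysozyme in 1× PBS. This is the step that should quiet the control.
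3. I rinse with 1× PBS and incubate in blank sample buffer for 15 minutes at room temperature.
4. I rinse with 0.001× PBS and take the baseline in it.
5. I give each sample 15 minutes at physiological ionic strength, then rinse and read in the same way.

Then I will repeat the challenge on conditioned and unconditioned spares, plotting each electrode separately. I want flat conditioned controls and sensors that still follow the fragment. The sensors also need an unrelated protein challenge, since different nanobody surfaces can move in opposite directions. My detection threshold will be three standard deviations below the mean of protein-exposed controls.

The recipe has narrow support and no established mechanism. Lysozyme is also positively charged, so it may associate with my fragment if that is acidic. If it interferes, I will screen other dilute protein blockers before ranking any feeds.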